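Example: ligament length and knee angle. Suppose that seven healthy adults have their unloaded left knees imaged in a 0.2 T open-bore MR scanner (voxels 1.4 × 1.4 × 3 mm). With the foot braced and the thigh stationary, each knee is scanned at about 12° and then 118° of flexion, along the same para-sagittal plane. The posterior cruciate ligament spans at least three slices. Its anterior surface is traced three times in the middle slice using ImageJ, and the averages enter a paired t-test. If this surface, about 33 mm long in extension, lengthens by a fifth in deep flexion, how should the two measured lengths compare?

The tracing follows the boundary between dark ligament and brighter surrounding tissue within one slice. A fifth of 33 mm is 6.6 mm, or nearly five in-plane pixels. Endpoint placement and partial-volume blurring might contribute roughly 1 to 2 mm per length. Repeated tracing will not remove a systematic boundary shift, but that shift would have to be several times larger to hide the change.

Flexion could also move the ligament obliquely through the slice. However, cancelling the gain by foreshortening would require an out-of-plane angle of about 34°, starting from good alignment. With the thigh stationary and the ligament spanning at least three slices, a much smaller change is likely, and even 15° costs only about 3%.

The ligament is also bowed in extension and straighter in flexion, which could increase its end-to-end distance without any lengthening. Tracing along the surface accounts for this, so an unchanged surface would give about 33 mm in both positions.

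The flexed measurement should therefore be about 40 mm, against 33 mm in extension. A difference of roughly 6 to 7 mm should be resolved and will very probably be significant in the paired test.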